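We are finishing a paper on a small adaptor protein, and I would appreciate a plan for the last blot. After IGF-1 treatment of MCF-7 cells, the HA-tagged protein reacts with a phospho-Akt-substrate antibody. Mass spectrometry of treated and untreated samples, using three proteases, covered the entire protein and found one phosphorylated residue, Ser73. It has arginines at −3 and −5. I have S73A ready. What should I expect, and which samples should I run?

Expect S73A to abolish the induced band. A single mutant tends to keep its signal when the stimulus phosphorylates several sites with upstream basic residues, because this antibody tolerates incomplete motifs. Your map covers the whole protein and shows phosphate only on Ser73, so there is no second site to sustain the band. The straightforward comparison is the right one.

Express wild type and S73A, and treat each with vehicle or IGF-1. Include an empty-vector sample to define background. Immunoprecipitate through HA, probe with the phospho-Akt-substrate antibody, and measure HA in the same samples. Divide phospho-signal by HA so that poor recovery cannot pass for loss of phosphorylation. Then subtract the vehicle value from the IGF-1 value for each construct and compare those increases across independent repeats.

If wild type responds and a well-recovered S73A stays at background, assign the band to Ser73. You do not need combination mutants. Should the paper also name Akt as the kinase, support that with an Akt inhibitor and a known substrate as a control.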